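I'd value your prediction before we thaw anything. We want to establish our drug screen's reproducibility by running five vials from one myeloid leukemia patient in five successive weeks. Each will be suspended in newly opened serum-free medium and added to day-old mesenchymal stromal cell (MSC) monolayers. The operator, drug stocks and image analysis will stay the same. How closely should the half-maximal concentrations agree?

They may agree well in most weeks and very badly in one or two. Each run asks an anchored population to stay put while another is introduced in medium that no cells have used. Sometimes it loses its grip, and the two end up tangled beyond the reach of image analysis. Why this happens is unknown, and standardized handling doesn't rule it out.

Your MSC could develop holes within a day of receiving the leukemia cells, then form dense clumps. Vials from the same patient can differ in this, so a good first week promises little. A badly detached run may give potencies bearing almost no relation to the others, and you might wrongly blame the freezing or the drug stocks.

Since adding leukemia cells in fresh medium is the risky step, use MSC-conditioned medium for all five runs. On limited evidence, it reduces detachment and leaves drug responses much the same. Three days before each thaw, rinse a separate dish of 70% confluent MSC and switch it to screening medium. On thawing day, centrifuge that medium and suspend the cells in the undiluted supernatant. Add it gently to the existing medium as one third of the final volume. Check the layer before dosing and at imaging, and record and repeat any run with strong detachment.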